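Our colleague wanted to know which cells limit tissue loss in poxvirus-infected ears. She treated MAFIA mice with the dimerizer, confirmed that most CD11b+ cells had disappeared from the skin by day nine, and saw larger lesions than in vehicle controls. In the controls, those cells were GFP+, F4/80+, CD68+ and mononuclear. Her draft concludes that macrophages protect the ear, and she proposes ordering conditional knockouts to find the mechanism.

Recount the infiltrate with Ly6G and Ly6C in treated and control ears before ordering any mice. The draft assumes that the lost cells were macrophages, but all four supporting features can occur together on Ly6G+ cells that probably do not arise from monocytes. Such cells can accumulate later than monocytes and be the largest population by day nine. MAFIA ablation can remove roughly three quarters or more of local CD11b+ cells, so it cannot be assumed to spare them. Clodronate liposomes would leave the same doubt.

She should use clone 1A8, gate CD11b+ singlets lacking CD19, CD90 and NK1.1, and count Ly6C+Ly6G− and Ly6C+Ly6G+ cells per ear. Separate CX3CR1-GFP mice would help assess origin. She should then compare tissue loss after ablation with that after anti-Ly6G or isotype treatment. If anti-Ly6G also worsens the damage while sparing monocytes, Ly6G+ cells deserve at least some of the credit.

Evidence for their protective role is narrow, and the recount may show that they are rare here. For now, her result supports protection by ablation-sensitive myeloid cells.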